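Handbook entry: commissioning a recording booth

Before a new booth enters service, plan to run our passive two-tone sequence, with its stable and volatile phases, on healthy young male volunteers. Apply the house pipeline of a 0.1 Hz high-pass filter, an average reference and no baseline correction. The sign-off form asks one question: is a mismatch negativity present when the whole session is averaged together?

Use the conventional five-repetition rule for this check, because it captures the overall mismatch negativity clearly with the house pipeline.

1. Note on the form that phases are pooled. This is what makes the rule suitable. With these settings it sometimes misses the difference between stable and volatile phases, so projects testing that difference prespecify at least two preceding identical tones and equalise standards and deviants at each run length. Booth sign-off involves no such comparison.
2. Select as deviants the pitch changes that come after five or more identical tones, so that each breaks a well-established run.
3. Select the sixth tone of a run as the standard, which gives you a thoroughly repeated sound for comparison.
4. Average each trial type over the full session and subtract standard from deviant. Pooling lets every usable deviant contribute to the one waveform you need.
5. Test that difference against zero, since its presence is all the form asks about. If the mismatch negativity is clear, attach the waveform and sign off the booth.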